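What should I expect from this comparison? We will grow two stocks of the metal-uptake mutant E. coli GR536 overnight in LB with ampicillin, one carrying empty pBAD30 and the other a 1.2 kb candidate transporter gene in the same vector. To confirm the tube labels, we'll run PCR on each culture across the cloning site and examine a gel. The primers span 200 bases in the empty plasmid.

Most people would ask whether an uptake mutant will starve, but LB supplies ample metal.

More interesting is your use of an engineered stock as the blank, since its unadvertised activities can create differences that are then ascribed to the added gene. GR536 does have one. It harbours prophage ϕ80, and empty pBAD30 promotes lysis that an insert can reduce. When growth is the readout, this imitates rescue, and the control needs validating with early growth curves and plaque assays.

Your empty-vector culture may well lyse too. But you are measuring the distance between two primers, which doesn't depend on how many cells survive, and PCR needs very little template. Go ahead as planned. Expect about 200 bases from the empty vector and about 1.4 kb from the construct, and check the labels by band position.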